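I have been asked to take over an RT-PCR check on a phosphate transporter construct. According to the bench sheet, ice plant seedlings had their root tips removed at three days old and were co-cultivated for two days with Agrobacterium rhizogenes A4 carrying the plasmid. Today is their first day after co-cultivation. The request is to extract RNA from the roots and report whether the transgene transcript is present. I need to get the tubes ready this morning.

These seedlings received A. rhizogenes A4, and that settles my choice of tissue. I would worry about roots with A. tumefaciens EHA105, which gives expression mainly in cotyledons even when the root is what was cut. A4 gives expression in roots as well, in nearly all seedlings of this age during the first day or two after co-cultivation. I will harvest the roots today as requested, before expression fades. The evidence for A4 is modest, but my usual reference, no-RT and plasmid controls will help me judge the result.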